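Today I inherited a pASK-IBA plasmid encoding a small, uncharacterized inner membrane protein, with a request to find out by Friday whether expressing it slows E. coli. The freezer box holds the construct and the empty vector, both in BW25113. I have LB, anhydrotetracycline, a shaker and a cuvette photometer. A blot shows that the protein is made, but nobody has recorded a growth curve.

My instinct is to add inducer as I inoculate, to get the longest stretch of exponential growth. But that can slow cells carrying the empty vector itself. Against uninduced cells, I would blame the protein for too much. Against a sluggish empty vector, I might miss a real arrest. Healthy plasmid-free cells would give me false comfort, since they can escape the effect entirely. I don't know the mechanism, but I can design around it by waiting until OD600 0.5.

Tonight I'll pick three colonies per plasmid, plus the bare host to grow without antibiotic. Tomorrow I'll dilute them to 0.05 with no inducer. I'll split each when it individually reaches 0.5, adding anhydrotetracycline to 0.2 µg/mL on one side and matching solvent on the other. I'll read at the split and every half hour for four hours, diluting once samples get too dense to read linearly.

The curves will be bending by then, so one exponential rate would describe them poorly. I'm fixing the endpoint now at two hours and counting doublings: D = log2(OD at two hours / OD at the split). Each colony gives me ΔD = D(induced) − D(solvent). I'll call the protein inhibitory if its ΔD falls clearly below the vector's.

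The first thing I'll plot is the empty-vector pair. The basis for 0.5 is slim, so I need to see those lines overlap in this strain. If they don't, I'll go later or lower and repeat the blot. I'll also put cells on a slide, because filaments would skew the readings. The tag is already small, so I needn't retest for a bulky fusion's effect.

If nothing shows, a mild effect remains possible. I would then induce the vector at 0.1, 0.25 and 0.5, and rerun the comparison at the earliest harmless density.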